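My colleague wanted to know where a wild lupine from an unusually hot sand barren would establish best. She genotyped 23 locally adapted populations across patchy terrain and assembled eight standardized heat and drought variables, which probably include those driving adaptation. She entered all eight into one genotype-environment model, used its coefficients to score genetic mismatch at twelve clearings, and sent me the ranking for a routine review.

I would refit before planting. Heat and drought variables overlap, and 23 populations cannot reliably divide the credit among them. The resulting noise may distort her ranking more than double-counting would.

She should estimate each variable's SNP effects in a separate latent factor mixed model, then place the eight columns side by side in B. Each clearing's geometric offset is dᵀBᵀBd/L, with d its standardized difference from the barren and L the SNP count. Lower is better. Because the gain is unproven on real data, she should also rank by Euclidean distance and report disagreements as uncertainty.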